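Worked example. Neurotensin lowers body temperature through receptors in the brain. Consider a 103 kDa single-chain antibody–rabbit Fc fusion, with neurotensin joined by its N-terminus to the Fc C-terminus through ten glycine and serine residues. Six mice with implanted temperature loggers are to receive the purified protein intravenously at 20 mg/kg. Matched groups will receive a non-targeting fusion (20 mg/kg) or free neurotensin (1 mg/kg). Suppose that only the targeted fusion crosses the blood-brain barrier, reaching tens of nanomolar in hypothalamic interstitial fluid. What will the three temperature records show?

Neurotensin activates its receptor through residues 8–13 and needs a free C-terminus. Could the bulky antibody obstruct this? Here the active end is free, spaced from the Fc by ten linker residues and seven of its own. Native potency is roughly nanomolar or better, so even a tenfold loss would leave substantial activation at tens of nanomolar.

The targeted group should therefore cool clearly, probably by a few degrees over an hour or more, recovering as exposure falls or receptors desensitize. The non-targeting group should stay near baseline. Free neurotensin is excluded from the brain and degraded within minutes, so that record should also stay essentially flat, apart from brief disturbances around injection.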